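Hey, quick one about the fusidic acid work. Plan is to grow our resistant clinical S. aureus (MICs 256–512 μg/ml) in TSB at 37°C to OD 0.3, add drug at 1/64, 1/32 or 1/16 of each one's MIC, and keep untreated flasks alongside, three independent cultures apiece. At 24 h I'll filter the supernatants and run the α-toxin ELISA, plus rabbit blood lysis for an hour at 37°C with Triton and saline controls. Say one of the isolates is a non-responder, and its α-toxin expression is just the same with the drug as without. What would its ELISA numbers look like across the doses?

Your ELISA measures toxin accumulated per millilitre, so the first thing I'd consider is whether treated flasks simply contain fewer bacteria. You're adding 4 to 32 μg/ml, which sounds high for fusidic acid, but it is at most a sixteenth of each isolate's own MIC. The cultures are already growing at OD 0.3 and need only a few more doublings to reach stationary phase. Even if the top dose slows them a little, they have many hours to catch up. Halving the reading would take something like half the biomass over the toxin-producing period, which is unlikely here. An OD reading before you filter will confirm that.

The other possibility is protein A, which can bind ELISA antibodies and might change with treatment independently of α-toxin. It would have to supply a sizeable share of the signal to create a false trend, which is unlikely with a good toxin producer and an assay suited to S. aureus supernatants. Your rabbit blood assay also gives you a check that doesn't depend on antibodies.

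So I'd expect your non-responder's numbers to be essentially flat, with 1/64, 1/32 and 1/16 MIC all near 100% of its own untreated value. As a rough estimate, allow 10 to 20% scatter, perhaps with a slight dip at the top dose, but no substantial stepwise fall. Its haemolysis should stay level too.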